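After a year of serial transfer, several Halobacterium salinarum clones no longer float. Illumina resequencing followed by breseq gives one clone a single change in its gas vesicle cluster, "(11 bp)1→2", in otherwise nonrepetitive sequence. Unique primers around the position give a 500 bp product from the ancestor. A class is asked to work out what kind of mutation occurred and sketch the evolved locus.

Question 1. What should the provisional sketch show?

Answer. It should show an insertion sequence between two 11 bp repeats. That length fits the target duplications made by this organism's active elements.

Question 2. Why not simply draw eleven extra bases?

Answer. Short reads cannot bridge an element, and breseq can report its duplicated target alone. A literal sketch could understate the added DNA about a hundredfold.

Question 3. How can the class settle it?

Answer. They should amplify clone and ancestor with a long extension time. A 1,300 bp element would give 500 + 1,300 + 11 = 1,811 bp, while a tandem duplication would give 511 bp.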